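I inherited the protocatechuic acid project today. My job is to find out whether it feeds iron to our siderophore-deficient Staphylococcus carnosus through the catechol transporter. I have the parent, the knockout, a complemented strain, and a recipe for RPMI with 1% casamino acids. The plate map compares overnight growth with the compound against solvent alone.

The casamino acids catch my eye. They can harbor catechol-like iron carriers, so my solvent wells might already feed the parent through this transporter while the knockout starves. I could miss a real benefit.

I can't assume our lot does this. I'll try all three strains without compound, with and without hydrolysate, then duplicate everything with 20 µM FeCl₃. A hydrolysate-driven gap that both iron and complementation close would implicate it. I'll use bare RPMI if iron-replete growth allows, or else validate purified amino acids, before measuring each strain's gain over solvent.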